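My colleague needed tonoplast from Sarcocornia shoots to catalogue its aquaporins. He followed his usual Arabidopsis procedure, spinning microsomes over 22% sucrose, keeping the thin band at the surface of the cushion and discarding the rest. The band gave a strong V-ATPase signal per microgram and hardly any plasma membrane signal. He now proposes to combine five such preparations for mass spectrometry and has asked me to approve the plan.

The blot shows that the band is enriched in tonoplast, but it cannot show how much was thrown away. In the related Salicornia bigelovii, shoot tonoplast has an estimated density of 1.11–1.13 g/mL, equivalent to 26–31% (w/w) sucrose, and would mostly pass through his cushion. If his plant is similar, five preparations would merely accumulate the same minor subset. That remains uncertain, and one overnight run will check it.

I recommend spinning fresh microsomes on a continuous 20–45% gradient at 100,000 × g for about 14 hours at 4°C. He should measure sucrose in twelve equal fractions by refractometry, blot equal volumes for V-ATPase, and express each signal as a proportion of their sum. He can then choose two concentrations that closely flank the main peak and collect where they meet.

Plasma membrane and endoplasmic reticulum markers need particular attention because those membranes carry their own aquaporins. Thylakoids and mitochondria should also be checked. I would approve the original cushion only if most tonoplast proves light enough to stay above it.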